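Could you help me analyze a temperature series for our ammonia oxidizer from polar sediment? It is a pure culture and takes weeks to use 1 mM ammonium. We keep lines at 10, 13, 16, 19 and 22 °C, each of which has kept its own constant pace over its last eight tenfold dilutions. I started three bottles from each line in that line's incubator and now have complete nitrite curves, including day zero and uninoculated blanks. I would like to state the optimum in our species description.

A hurried temperature series can put the optimum too high when all the bottles come from one cooler stock. The cells double only a few times in the unfamiliar warmth, and their early speed may fade over later transfers. Your bottles, however, came from lines that had already held their pace for eight transfers at the test temperatures. At log2(10), or about 3.3 doublings per transfer, that is more than 25 generations of steady growth. You can analyze the curves you have in the ordinary way.

1. Inspect the blanks for rising nitrite and check for evaporation, especially in the bottles that ran longest.
2. Plot the natural logarithm of nitrite against time for each bottle. Keep the nitrite carried over with the inoculum in these values, since it reflects the earlier growth of the cells you transferred.
3. Select the straight segment, leaving out any lag and the plateau where ammonium runs short.
4. Fit a line to that segment. Its slope estimates the specific growth rate, and the doubling time is ln(2) divided by the slope.
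5. Average the three slopes at each temperature and plot the means with their standard deviations. Record final nitrite as well, to show how completely the ammonium was used.
6. Report the temperature with the highest mean rate as the optimum. If two neighbors cannot be distinguished given the scatter, report the range they cover.

In the description, state that temperatures were 3 °C apart, since that limits your precision. If the fastest is at either end of the series, call it the fastest tested, because the peak could lie beyond it. Include the transfer history so that readers can see these are sustained rates. No further passages are needed.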